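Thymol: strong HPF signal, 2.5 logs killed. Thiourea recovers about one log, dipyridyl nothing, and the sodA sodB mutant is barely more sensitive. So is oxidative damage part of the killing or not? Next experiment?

My bet is that thymol kills mainly by membrane damage, with oxidative damage at most a minor contributor. The mutant argues against a major role for superoxide. HPF can respond to altered dye uptake, and thiourea can protect by slowing metabolism. Still, its one log of rescue needs explaining, and peroxide has not been excluded.

Dipyridyl's failure argues against Fenton chemistry only if it suppressed HPF in thymol-treated cells. With a membrane-active compound it can instead raise signal and killing, even when harmless alone, which could mask protection. It protects against some such compounds, so check how it behaves with thymol.

The next experiment is an anaerobic kill curve, with and without thiourea.

1. Grow cells with glucose and without nitrate, then treat aerobically and anaerobically at matched density and pH. Use anaerobic starters, pre-reduced medium and capped tubes with equal headspace, since thymol is volatile.
2. Use your current doses, include solvent and thiourea-only controls, and count at 0, 15, 30 and 60 minutes in three independent cultures. In air, also run thymol and solvent with 0, 250 and 500 µM dipyridyl. Read HPF by flow cytometry throughout, with no-dye controls.
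3. Dilute, plate and incubate the anaerobic samples without oxygen, because damage can occur during recovery. Plate aerobic samples with and without catalase.

If killing and thiourea rescue both persist anaerobically, ROS are unnecessary and thiourea is doing something else. If killing falls by about a log and the rescue disappears, an oxidative contribution is likely.

Because anaerobiosis also changes physiology, confirm a positive result with catalase overexpression or a katG katE ahpCF mutant. Those strains are also your fallback if you have no anaerobic chamber.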